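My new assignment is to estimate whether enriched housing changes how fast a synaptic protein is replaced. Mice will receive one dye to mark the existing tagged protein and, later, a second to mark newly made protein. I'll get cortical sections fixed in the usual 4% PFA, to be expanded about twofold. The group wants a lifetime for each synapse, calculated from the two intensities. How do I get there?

Every lifetime depends on measuring dye in intact, separable synapses, so the gel comes first. Copying a standard protocol would add protease or hot SDS. Those reduce signal in some systems. That isn't established for the gel I'll use, but it doesn't need them: mouse brain expands about twofold in it without visible cracks.

My anchor will be acryloyl-X, at 0.033 mg/ml in PBS for one hour. For gelling I'll make up PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each. Sections get half an hour shaking on ice, an hour polymerizing at 37°C, and three one-hour soaks in pure water before Airyscan imaging.

Other labs' results are mixed, and a different recipe typically cracks or deforms unsoftened brain in water. So I'll change nothing and compare a spare's landmarks before and after. Dye will be diluted about eightfold, so I'll compare each channel's background-subtracted sum over matching tissue.

If the spare doubles evenly, undamaged, with both colors measurable, both housing groups go through unsoftened.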